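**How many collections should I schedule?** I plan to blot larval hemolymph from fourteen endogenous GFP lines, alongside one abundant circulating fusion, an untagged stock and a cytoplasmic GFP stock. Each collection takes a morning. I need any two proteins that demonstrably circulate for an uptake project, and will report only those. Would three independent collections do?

**Best answer:** You are screening varied targets with just one easy control, which leaves you ignorant of how often the test overlooks a real one. That causes trouble when blanks count as evidence. These blots can miss half or more of circulating proteins, so a good candidate list can look poor.

However, you want any two positives and will say nothing about the rest. Misses may shrink your choice, but cannot undermine a band that is there, so you needn't measure their frequency.

Three collections are reasonable, with the controls you have listed. Pick two proteins whose bands recur at the expected fusion size, are absent from the untagged stock, and exceed the leakage seen with cytoplasmic GFP.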